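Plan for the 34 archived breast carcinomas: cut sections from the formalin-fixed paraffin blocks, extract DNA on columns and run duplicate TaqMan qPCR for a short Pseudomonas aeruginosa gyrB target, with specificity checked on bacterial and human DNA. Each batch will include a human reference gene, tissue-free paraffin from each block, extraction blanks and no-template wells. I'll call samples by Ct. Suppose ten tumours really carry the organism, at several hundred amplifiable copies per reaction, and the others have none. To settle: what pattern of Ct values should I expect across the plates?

The expected Ct follows from the copy number. In an efficient TaqMan assay, a single copy crosses threshold at roughly cycle 37 to 40. Several hundred copies give a lead of eight or nine cycles. Formalin damage makes tumour DNA a poorer template than fresh DNA, but the stated copies are already amplifiable, so that loss should not be counted again.

Contamination deserves consideration because Pseudomonas DNA can occur in water and reagents. To mimic a true positive, however, it would have to supply hundreds of copies of this particular species' gyrB per reaction. Trace reagent background mainly troubles broad-range 16S assays and is likely to contribute no more than an occasional copy here. Blanks are imperfect comparators, since tumour DNA can act as a carrier and improve recovery of traces, but this is unlikely to bridge a hundredfold gap. Substantial contamination would show in the paraffin from the same block, the extraction blanks or the no-template wells.

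Tumour extracts also differ from blanks in containing abundant human DNA and possible inhibitors. The specificity check addresses cross-reaction. Inhibition would have to cost many cycles to hide a positive, which is unlikely after column purification and should also delay the human reference gene.

The plates should therefore show two clearly separated groups. The ten carriers should give Ct values of roughly 28 to 32, with duplicates usually within half a cycle. The other 24 tumours, the paraffin controls, the extraction blanks and the no-template wells should give no gyrB Ct, or at most sporadic signals beyond about 37 that repeat poorly. The human reference should amplify in all 34 tumours, varying with tissue input and block quality. Calling by Ct should identify the ten correctly.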